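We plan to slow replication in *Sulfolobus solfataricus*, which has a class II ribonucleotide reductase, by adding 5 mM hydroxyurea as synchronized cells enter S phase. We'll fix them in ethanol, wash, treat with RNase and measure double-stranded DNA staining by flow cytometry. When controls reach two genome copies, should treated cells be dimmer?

Slowing construction while materials keep arriving can leave a stockpile, so ask whether your signal includes those materials. Here dATP, dGTP and dTTP may rise relative to NTPs, even as cell death lowers raw amounts. Results differ between labs, so check all four against intact cell counts if you ever make claims about pools.

Your signal, however, comes from polymerized DNA. Free nucleotides wash out of fixed cells and don't light up the stain, so even a tripled pool adds nothing. Yes, expect treated cells to be dimmer, with more of them below two copies. Gate on single cells and compare the histograms as usual.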